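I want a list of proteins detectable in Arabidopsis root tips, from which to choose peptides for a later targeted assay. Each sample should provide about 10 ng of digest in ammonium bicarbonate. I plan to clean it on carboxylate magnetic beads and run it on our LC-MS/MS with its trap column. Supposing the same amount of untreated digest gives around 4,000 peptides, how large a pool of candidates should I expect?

As planned, I should expect fewer than 4,000. Plain SP2 bead clean-up loses identifications at this input, and a peptide that goes missing here never reaches my assay shortlist.

I can do better by putting mixed-length polyethylene glycol (PEG) into the digest before the beads. My instinct is to keep PEG out of everything, but here it more than repays the clean-up loss, in both identifications and signal. With 0.1%, I can expect about a tenth more identifications than untreated digest, so roughly 4,400 on my supposed baseline. Hydrophobic candidates stand to gain most, which suggests that PEG probably limits sticking to surfaces.

The bench work goes as follows.

1. I will make a 2% stock in water from equal parts PEG 200, 400, 600, 3000, 4000 and 8000.
2. I will bring 10 ng portions of pooled digest to 15 µL containing 0, 0.01 or 0.1% PEG, and reserve another portion unprocessed.
3. Each portion for clean-up gets 6 µL of 50 µg/µL beads and 399 µL of acetonitrile.
4. I will wash twice with 500 µL of acetonitrile and elute twice with 54 µL of 2% acetonitrile.
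5. Every final vial, including the unprocessed one, gets 0.001% PEG 20,000.
6. I will look for more identifications and signal than both controls, with no widening of peaks.

SDS would be a poor substitute, since 0.1% would still leave me slightly below baseline. I will also keep the trap in line and watch instrument performance, because some PEG comes through the clean-up.

I will budget for about 4,400 candidates with PEG, and build the shortlist from samples prepared at the lowest dose that gives the full gain.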